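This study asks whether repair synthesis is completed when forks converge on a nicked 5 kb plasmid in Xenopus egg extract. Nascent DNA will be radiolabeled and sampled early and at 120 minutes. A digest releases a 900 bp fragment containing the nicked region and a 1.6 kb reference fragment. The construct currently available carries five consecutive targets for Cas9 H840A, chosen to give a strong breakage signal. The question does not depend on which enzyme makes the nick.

A quick result from the available construct could wrongly say that completion never happens. Five clustered Cas9 targets collapse forks on most plasmids but can also hold synthesis at baseline, perhaps because the protein remains on the DNA. Scoring the loss of linear molecules would also mislead, since they can enter large products without finishing synthesis.

1. We will replace the construct with an array of six tet operators alternating with five same-strand Nb.BsmI sites in a 23 bp repeat. After nicking, we will gel-purify the circles so that no enzyme is carried over.
2. Tet repressor will be bound for one hour beforehand and supplied in the extract, keeping nicks open without halting forks. Reactions lacking it will serve as no-collapse controls.
3. Early uncut samples will give the collapsed fraction, f = 2L/(L + C), where L is linear monomer and C is circular monomer. Should L be obscured, we will use 2(1 − C/C₀), with C₀ the maximum circular signal in the control. Rapid repair will bias f downward.
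4. Final samples will be purified with phenol–chloroform to retain the large products that columns lose.
5. The ratio of the 900 bp band to the 1.6 kb band will be divided by the control ratio. Slightly shorter bands will count, because repair often deletes whole repeats.
6. We will report completion if this value exceeds 1 − f/2 across replicates, after adjustment for replication efficiency. For instance, f = 0.9 would set the threshold at 0.55.

Any Cas9 follow-up will use one target, a guide that avoids the reference fragment, a nuclease-dead control and about six replicates, since single-site results vary widely. The complex will be added for the final ten minutes of licensing. Our conclusions will cover completion at converging forks, and will not establish accuracy or restart of a lone fork.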